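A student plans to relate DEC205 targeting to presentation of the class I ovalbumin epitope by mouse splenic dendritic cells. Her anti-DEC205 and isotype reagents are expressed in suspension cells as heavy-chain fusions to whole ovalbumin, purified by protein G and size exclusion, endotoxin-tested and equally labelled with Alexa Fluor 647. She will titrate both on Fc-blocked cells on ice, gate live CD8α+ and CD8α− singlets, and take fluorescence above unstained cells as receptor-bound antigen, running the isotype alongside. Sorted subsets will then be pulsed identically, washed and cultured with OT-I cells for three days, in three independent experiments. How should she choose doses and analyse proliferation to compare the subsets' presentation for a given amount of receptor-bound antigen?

Equal concentrations of reagent will not give equal bound antigen, because CD8α+ dendritic cells carry considerably more DEC205 than most CD8α− cells. A comparison at one saturating dose would therefore confound receptor abundance with presentation. The informative range is where the binding curves overlap, which probably means low concentrations for CD8α+ cells and near-saturating ones for CD8α− cells.

Fluorescence above unstained cells could overstate receptor binding if ovalbumin's glycans or the dye made the reagent stick. However, the isotype carries the same ovalbumin and label, so it will reveal any doses at which this matters. Fc blocking, size exclusion and endotoxin testing address Fc binding, aggregates and unintended activation, while pulsing on ice and washing leave little opportunity for fluid-phase uptake. None of these concerns calls for another control.

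The greater risk lies in the readout. OT-I cells are sensitive enough that the percentage divided can plateau while presentation is still rising, making unequal subsets look alike. Proliferation also reflects costimulation and dendritic cell survival, so a difference cannot be assigned to antigen processing alone.

She should proceed with the planned reagents, choosing about six to eight threefold dilutions that cover the shared binding range and where isotype binding is a small part of the signal. With dendritic cell and OT-I numbers fixed, she should calculate the division index from dye dilution, including undivided precursors, and plot it against the logarithm of each subset's mean fluorescence above its own unstained background. The comparison is the ratio of bound signals needed to reach the same submaximal response, estimated within each experiment and summarized as three log ratios with their mean and interval. If CD8α− cells never reach that response, she should report a bound on the ratio without extrapolating.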